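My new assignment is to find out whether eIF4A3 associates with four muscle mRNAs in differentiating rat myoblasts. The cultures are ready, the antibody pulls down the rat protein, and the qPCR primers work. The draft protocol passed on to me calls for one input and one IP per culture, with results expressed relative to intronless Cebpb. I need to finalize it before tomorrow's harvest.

I should add a matched IgG IP to every lysate and calculate each amplicon's enrichment as its eIF4A3 percent input divided by its IgG percent input. Intronless RNAs as a class bind eIF4A3 weakly in human cells, so dividing by Cebpb could cancel real signal. It goes on the plate as another test transcript. Results vary across labs, and the bias might be trivial in my myoblasts, but I will call Cebpb negative only if it is recovered near IgG levels and confirmed eIF4A3 depletion leaves that recovery unchanged.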